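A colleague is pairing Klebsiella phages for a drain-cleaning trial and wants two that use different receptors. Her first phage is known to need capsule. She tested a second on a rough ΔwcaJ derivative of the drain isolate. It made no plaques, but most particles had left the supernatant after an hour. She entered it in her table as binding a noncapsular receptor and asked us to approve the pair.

The usual practice is to assign any binding left on a rough mutant to another receptor, but roughness shows only that bulk capsule is gone. Even ΔwcaJ can keep large polysaccharide and take up most of a phage, while a similar-looking mutant takes up almost none. Both her phages might need capsule, so one mutation could defeat the pair.

Before approval, she should compare the parent, ΔwcaJ and another capsule mutant. She should make hot phenol–water extracts from about 10⁹ CFU each, remove protein, nucleic acid and lipopolysaccharide (LPS), and stain a 12% SDS-PAGE gel with alcian blue. At matched cell densities, she should measure adsorption at 10 and 60 minutes as 100 × (1 − free titre / time-matched cell-free titre), stopping the parent before progeny appear.

If binding climbs only where large polymer remains, her table entry is unsupported. Binding without detectable polymer would make a separate receptor more plausible. Findings on leftover polymer differ between laboratories, so this check on her own strains should inform the pairing.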